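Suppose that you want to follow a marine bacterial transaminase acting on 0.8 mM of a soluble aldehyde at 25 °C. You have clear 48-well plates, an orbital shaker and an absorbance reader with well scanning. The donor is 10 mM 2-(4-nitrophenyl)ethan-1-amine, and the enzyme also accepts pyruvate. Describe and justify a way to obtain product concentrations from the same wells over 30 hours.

Model answer: The task calls for repeated optical measurement of something that will not stay dissolved. The Beer–Lambert law assumes a uniform absorber with little scattering. A suspension breaks that assumption, so the material needs to be brought into a transparent form and kept there.

Here, deaminated donor combines with excess donor to give a red solid. Shaking upright and resuspending it would yield only rough concentrations, with a bias that cannot be predicted. Discarding seals bearing any deposit would lower later values and could suggest premature inactivation.

It is an empirical property of this precipitate that it collects on adhesive PCR film as a transparent coloured layer. I would therefore seal tightly with optically clear film, take a baseline, and shake the plate inverted with liquid touching the adhesive. For each reading I would turn it upright, average nine positions per well at 440 nm through the same film, and invert it again, never changing the seal.

The established conditions are 200 µL in 96-well plates at 37 °C and 600 rpm, so success in larger, cooler wells needs checking. I would keep a similar volume per unit of film area, inspect for leaks, and treat 0.1–1.0 mM pyruvate standards identically, confirming completion by HPLC. Their blank-corrected absorbances should lie on a line, from which product is (absorbance − intercept) / slope. If the upper standards flatten, I would reduce the volume and recalibrate.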